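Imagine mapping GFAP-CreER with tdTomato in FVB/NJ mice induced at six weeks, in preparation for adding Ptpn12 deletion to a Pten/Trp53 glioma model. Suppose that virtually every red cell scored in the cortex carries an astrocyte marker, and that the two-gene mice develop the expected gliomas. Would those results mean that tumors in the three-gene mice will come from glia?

They would not. A lineage yields tumors when it both recombines and responds to the genes lost.

The cortical count samples red cells in one tissue, so abundant astrocytes dominate it and skin contributes nothing. The older cross reveals only lineages transformed by two deletions. Neither excludes a rare lineage transformed by three. Indeed, one GFAP-CreER line reaches rare skin endothelium, giving no cutaneous vascular lesions with Pten/Trp53 loss but angiosarcoma in nearly all mice also losing Ptpn12.

It follows that we must sample endothelium directly. Stain skin and brain from several induced reporter mice for CD31, select vessels, and then score their lining for tdTomato in confocal stacks. Cre-negative controls establish background, and uninduced controls reveal recombination without tamoxifen.

If each endothelial cell is labeled independently with probability p, the chance of finding none among N is (1 − p)^N. Setting this to 0.05 gives p ≈ 3/N. Thus 6,000 negative cells would bound labeling at about 0.05% for those sites and that regimen, without establishing safety.

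Make this count before breeding, and treat any confirmed endothelial labeling as a possible tumor source.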